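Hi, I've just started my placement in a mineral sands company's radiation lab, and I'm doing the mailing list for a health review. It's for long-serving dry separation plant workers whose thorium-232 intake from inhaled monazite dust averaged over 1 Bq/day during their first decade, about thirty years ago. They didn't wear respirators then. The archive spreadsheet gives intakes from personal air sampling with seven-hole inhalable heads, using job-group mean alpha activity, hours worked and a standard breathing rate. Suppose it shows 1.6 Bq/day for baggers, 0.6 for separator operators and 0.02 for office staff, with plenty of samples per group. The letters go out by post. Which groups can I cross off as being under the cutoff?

The cutoff concerns what workers inhaled, whereas the spreadsheet estimates it from what a sampler collected. Plenty of samples makes each mean precise, but does nothing about a bias shared by every sample. Separator operators need an underestimate of only about 1.7-fold to cross the line, while office staff need fiftyfold.

Several possible objections carry little weight. No respirators were worn, so there is no protection factor to dispute. The thirty-year gap does not alter the original intake. Converting alpha activity to thorium-232 requires allowing for its decay products, but that is routine, and monazite holds the chain close to equilibrium. A standard breathing rate could be somewhat low for manual work, though probably not enough by itself to close the operators' gap.

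The sampling head is more serious. Despite the inhalable label, seven-hole heads tend to undercollect coarse particles, and dry separation generates coarse dust containing dense monazite grains. Material caught on the cover or walls also misses the filter count. Alpha particles absorbed within large grains or a thick deposit can lower the result further. These errors run in the same direction, and a combined factor of about two is credible, which would put operators at 1.2 Bq/day. I cannot establish the actual factor from this archive, but 0.6 is too close to justify exclusion, especially as individuals will have varied around their group mean.

Baggers already exceed the cutoff, and correcting for undercollection would only raise their figure. For office staff, no plausible combination of these errors approaches fiftyfold, and their own samples should reflect any dust that reached them.

Cross off only the office staff, meaning those who held office jobs throughout that first decade. Send letters to both baggers and separator operators. I am confident about the office group. Operators are not proven to be over the cutoff, but the risk that sampling understated their intake is too substantial to leave them out.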